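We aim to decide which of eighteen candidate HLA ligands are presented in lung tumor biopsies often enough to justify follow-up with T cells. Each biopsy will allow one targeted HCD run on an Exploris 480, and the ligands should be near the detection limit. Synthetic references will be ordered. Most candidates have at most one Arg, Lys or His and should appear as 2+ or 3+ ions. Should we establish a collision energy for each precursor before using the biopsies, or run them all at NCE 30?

**Choice and rationale.** We will establish an energy for each precursor. Ions whose charge exceeds their number of basic residues have lower optimal energies as a group, and many of our candidates fall in that class. At NCE 30 they often lose fragment signal. A ligand that is present could then be scored as absent, and our ranking would partly reflect how well each candidate suits the default. Tuning each peptide's energy improves detection in targeted LC-MS.

**Order of work.** We will count Arg, Lys and His in every candidate and begin with the precursors whose charge is greater than the count. These are often a peptide's most intense form, and roughly three quarters can be expected to gain clearly on infusion. The others will follow, since about a third of them gain too.

**Acquisition.** Each reference will be infused. For every charge state from 1+ to 4+ that it forms, we will sweep NCE from 4 to 42 in steps of 2, collecting five scans per setting in random order. The low settings are essential, because an optimum can lie in the mid-teens and be missed by a sweep from 20 upward. We will not substitute a standard low value or a fixed offset between charge states.

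**Scoring.** Fragments shorter than three residues will be excluded. The optimum will be the energy that maximizes the mean intensity of the fifth-ranked remaining fragment. Requiring several fragments does not rule out a low optimum, as they can already be well formed there.

**Comparison with the default.** We will divide the signal at the optimum by the signal at 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, will be reported as a clear gain.

**Biopsy analysis.** We will fix the measured optima in the method before injecting any tissue sample, acquire reference spectra at those same energies, and rank the candidates by the number of biopsies in which they are detected.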